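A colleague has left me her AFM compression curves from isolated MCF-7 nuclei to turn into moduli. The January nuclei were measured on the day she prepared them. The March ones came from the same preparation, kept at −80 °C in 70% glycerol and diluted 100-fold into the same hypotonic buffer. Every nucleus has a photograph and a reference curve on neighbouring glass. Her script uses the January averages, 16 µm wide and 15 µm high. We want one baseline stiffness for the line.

Pooling is tempting, with one preparation and one buffer, but the March nuclei may never have regained their size after storage. Losing around a quarter in width and a third in height would put them near 12 by 10 µm, far from what the script assumes.

So I'll recover the geometry of every nucleus first. Width is the mean of the long and short axes in its photograph. Height h is the difference between contact positions on the nucleus and the glass. With R as half the width, the adhesive contact radius is √(R(2R − h)), which goes into a two-plate model with adhesion.

Even correct geometry won't make the months interchangeable. Smaller nuclei tend to read stiffer, conceivably twofold here, although that is an extrapolation from sparse evidence. January gives me a fresh control, so I'll plot modulus against radius for both sets at equal indentation and frequency. Similar curve shapes wouldn't prove that size was preserved. I'll report fresh and thawed baselines separately, each for comparison with samples handled the same way.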